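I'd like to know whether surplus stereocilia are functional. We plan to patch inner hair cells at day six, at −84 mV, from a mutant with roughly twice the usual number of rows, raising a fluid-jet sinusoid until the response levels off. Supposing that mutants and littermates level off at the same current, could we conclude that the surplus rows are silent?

You would be inferring that parts don't work without knowing that your stimulus reached them. In a fragile assembly, extra force can't guarantee that, since it may destroy responses as well as recruit them.

Malformed bundles probably have rows that the jet barely moves, and a stronger sinusoid can split them before all their channels open. Equal plateaus could therefore conceal a larger mutant current, so the conclusion wouldn't follow.

Stay at an amplitude that preserves the bundle, and give two identical bursts separated by a step toward the tallest row. Try 100 ms, increasing carefully from a quarter of peak drive, and include stepless controls. Compare the second-to-first response ratio between genotypes. It can't locate the channels, but a step-dependent ratio above one in mutants, with littermates near one, would suggest that your matching plateaus left mutant current out.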